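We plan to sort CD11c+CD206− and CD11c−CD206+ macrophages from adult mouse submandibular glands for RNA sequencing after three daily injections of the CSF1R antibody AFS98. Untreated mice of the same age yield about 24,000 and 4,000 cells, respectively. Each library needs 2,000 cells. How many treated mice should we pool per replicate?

A treated mouse yields its baseline, B, multiplied by a retained fraction, r. Collecting C cells with safety factor S therefore takes C × S ÷ (B × r) mice, rounded up. Both tubes fill from the same animals, so the larger answer governs.

Each subset needs its own r. Both require CSF1R to develop, but brief blockade tests immediate dependence, which can differ. Total counts mostly track the CD11c+ majority, which is markedly depleted. CD206+ results vary between labs, from relative sparing (0.75–1.4 mg total, intravenously) to marked loss (3 mg, intraperitoneally), for untested reasons.

Begin by assuming retentions of 0.05–0.2 for both. With r = 0.1 and S = 1.5, the yields are 2,400 and 400, so CD206+ cells demand eight mice. If their retention were 0.8, they would yield 3,200, and CD11c+ cells would set the pool at two.

Because that one fraction changes the order fourfold, pilot your regimen in a few treated and isotype mice before finalizing it. Count each subset per gland, and stain sections for IBA1 and CD163 to distinguish loss from poor extraction.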